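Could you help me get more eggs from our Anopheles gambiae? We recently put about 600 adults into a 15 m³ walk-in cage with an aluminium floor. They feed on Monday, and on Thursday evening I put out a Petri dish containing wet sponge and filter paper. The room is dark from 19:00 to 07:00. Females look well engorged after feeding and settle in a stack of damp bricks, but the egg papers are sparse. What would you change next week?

The usual first move is to offer another blood meal or add males, but neither helps if the eggs are already being laid elsewhere. In a big, fully dark cage, this species often lays on shiny flooring, probably because it resembles water. Your dish occupies well under one percent of that floor.

Make the dish visible overnight instead.

1. On Thursday, clean the floor and put the dish beside the bricks before dusk.
2. Point a cool, dim lamp at it, just bright enough to distinguish the paper, with little light reaching the aluminium. General twilight would not single it out, and a black card offers little contrast in darkness.
3. Keep that lamp on from before 19:00 until morning, using a supply independent of the room timer.
4. On Friday, collect the paper, turn off the lamp and search the floor for eggs.

The evidence is one facility's experience, with no established brightness. Try different levels and an unlit night, then retain the lowest level that puts most eggs on the paper.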